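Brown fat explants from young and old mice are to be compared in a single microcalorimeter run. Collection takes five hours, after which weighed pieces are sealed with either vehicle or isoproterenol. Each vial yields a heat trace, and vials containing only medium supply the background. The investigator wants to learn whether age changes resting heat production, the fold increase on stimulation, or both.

Over a common window after equilibration and before any plateau, each vial gives q = (sample heat − blank heat)/mass.

Let fresh tissue have basal output B and stimulated output S. Waiting preserves fractions b and s of these, so the instrument records bB and sS. The observed fold response is therefore (s/b) × (S/B).

After hours on ice, s remains near one, but b can fall to about a half, even with BIOPS and brief rewarming. The fold response is then multiplied by roughly 1/b. If b were two thirds, a true doubling would read as a tripling. Strong stimulation thus cannot establish that the baseline is intact. Nor can b be assumed to cancel between ages.

Both endpoints require handling that keeps b near one. Immerse pieces immediately in 37 °C high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin, hold them there for at most six hours, and interleave the ages.

Because support for this is limited, estimate b directly. Load early pieces beside comparable, newly harvested ones and calculate b = mean basal q(held)/mean basal q(fresh), with its confidence interval.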